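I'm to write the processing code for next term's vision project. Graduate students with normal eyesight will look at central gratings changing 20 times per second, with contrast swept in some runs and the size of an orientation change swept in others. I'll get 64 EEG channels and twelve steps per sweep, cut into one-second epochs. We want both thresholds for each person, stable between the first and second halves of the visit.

Ordinarily I'd reference to the average of all 64 channels, but here that costs me z-score and makes both thresholds less repeatable within a visit. I'll build in an occipital reference from the outset: fix bad channels, then take the mean of Oz, O1, O2, POz and Iz away from every channel.

It feels odd to put the peak electrode in its own reference. Still, the algebra leaves four fifths of the difference between Oz and its neighbors' mean, and a constant multiplier drops out of z. What I mustn't do is pool those five waveforms afterward, because I'd get exactly zero.

The rest is routine. I'll average epochs per step before the Fourier transform and standardize the 20 Hz amplitude against the mean and standard deviation of the 13–18 and 22–27 Hz bins. For each person and sweep type, I'll keep the electrode whose z averages highest over the six most visible steps. Working toward weaker stimuli, my code will return the last nonsignificant step with z above 2.33 in at least three of the previous four.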